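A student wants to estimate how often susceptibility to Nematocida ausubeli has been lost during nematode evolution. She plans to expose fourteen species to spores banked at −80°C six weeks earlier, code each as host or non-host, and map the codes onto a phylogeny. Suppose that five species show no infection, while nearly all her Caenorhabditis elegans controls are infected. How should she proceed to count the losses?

Host codes arise from looking for meronts and spores in exposed animals, so each zero depends on the inoculum as well as the species.

**Question 1. Does her control validate the five zeros?**

It does not. After a month at −80°C, N. ausubeli can fail in the barely susceptible Oscheius tipulae yet infect essentially every C. elegans. A similar miss here could add a false loss to her tree.

**Question 2. What should she repeat?**

She should retest those five with never frozen spores, her best available option, plated at equal doses within two hours of extraction. She needs two strains per species in duplicate, spore-free plates, C. elegans and, crucially, the least susceptible known host. She scores after 72 hours at 23°C and rechecks negatives at 120 hours.

**Question 3. What goes onto the tree?**

The nine positives stand. A repeated zero with working controls means no infection detected, with a 95% upper bound of about 3/n for that inoculum, or 7.5% for 40 independent animals. She should leave the five uncoded until that retest is done.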